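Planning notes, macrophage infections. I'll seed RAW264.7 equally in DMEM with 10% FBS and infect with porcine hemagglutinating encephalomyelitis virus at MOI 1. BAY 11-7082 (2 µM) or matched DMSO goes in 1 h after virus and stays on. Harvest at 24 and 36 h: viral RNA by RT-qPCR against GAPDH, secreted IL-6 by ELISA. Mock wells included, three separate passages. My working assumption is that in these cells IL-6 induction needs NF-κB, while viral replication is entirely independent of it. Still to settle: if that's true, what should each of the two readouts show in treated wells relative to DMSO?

On that assumption, BAY should lower IL-6 and leave viral RNA unchanged. Adding it an hour after virus leaves initial entry largely alone while covering most of the period of cytokine induction.

Could BAY simply injure the cells and pull both readouts down? It is a reactive electrophile, so that would need considering at higher doses, but substantial toxicity is more typical at roughly 10 µM and above. At 2 µM, with 10% serum absorbing some of the compound, RAW264.7 should tolerate it. Modest cell loss would also largely cancel in the GAPDH ratio, and would trim IL-6 only in proportion. At this dose, incomplete inhibition is more likely than widespread death.

The straightforward prediction holds. At both 24 and 36 h, treated wells should contain less IL-6 than DMSO wells, though probably still more than mock. Viral RNA relative to GAPDH should match DMSO within passage-to-passage scatter (ΔΔCt near zero), with any rise between harvests shared by both groups.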